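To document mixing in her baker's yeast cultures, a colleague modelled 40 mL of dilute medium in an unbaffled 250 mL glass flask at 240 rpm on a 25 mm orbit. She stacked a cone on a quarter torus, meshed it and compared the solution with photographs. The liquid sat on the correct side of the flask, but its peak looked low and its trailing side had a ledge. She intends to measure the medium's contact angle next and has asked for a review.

The contact angle is unlikely to explain this, since modest changes in wetting or surface tension barely move the outline. She should first check whether the ledge lies at the height where her two shapes meet. Stacking them creates a crease, and a low tail with a shoulder at that level points to it.

It is tempting to dismiss the crease because it displaces the wall by less than a millimetre. That static reasoning misses its effect on the moving liquid, which probably gets disturbed as it crosses. The crest and tail can drop by a centimetre or more even while the overall position looks right.

I recommend measuring the widest inner radius R, the corner radius r and the cone's tilt α from vertical. She should carry the corner arc past vertical by α and attach the cone at height r(1 + sin α), radius R − r(1 − cos α). She can then rerun with all liquid properties unchanged. Most of the shortfall should go, along with the ledge. The size of the effect is poorly known across conditions, so overlaying her two runs is worthwhile.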